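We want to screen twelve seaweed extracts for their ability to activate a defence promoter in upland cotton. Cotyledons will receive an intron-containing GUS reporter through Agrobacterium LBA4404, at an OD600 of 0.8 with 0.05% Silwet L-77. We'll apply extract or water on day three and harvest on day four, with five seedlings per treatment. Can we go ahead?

I'd change one part first. You are installing your sensor by a procedure that can set it off. Living tissue responds to being prepared, and whatever you apply afterwards meets tissue that is already altered. People recording from chick retina face this when a cut corner, probably through slight injury, starts a wave that suppresses light responses across the piece.

Your inoculation is that cut, although it pushes the reading upwards. The water controls may already have an active defence promoter, leaving useful extracts looking ineffective.

LBA4404 is the right starting strain when detection is the difficulty, since in these cotyledons it produces about ten times as much GUS activity as GV3101 and four times as much as EHA105. Those figures are rough. Unfortunately, it also induces the most wound transcription, and Silwet at your concentration strongly induces it too. Switch to EHA105 with 0.01% Tween 20 for every treatment. Before screening, compare GhWRKY40, a wound marker, in inoculated and untreated seedlings, expecting some induction to remain. Then confirm that a known activator lifts your reporter clearly above the water control.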